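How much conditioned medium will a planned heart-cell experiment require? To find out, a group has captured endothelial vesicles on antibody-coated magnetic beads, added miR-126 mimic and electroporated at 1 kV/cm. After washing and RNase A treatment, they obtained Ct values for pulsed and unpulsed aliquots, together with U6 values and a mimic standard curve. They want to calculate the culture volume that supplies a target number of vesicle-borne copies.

The natural first move is to convert the pulsed Ct to copies and scale up. However, that count is S = L + B, where L is loaded mimic and B is background, including mimic that adheres to beads and survives cleanup. Scaling from S underestimates the required volume by the factor (L + B)/L.

The unpulsed aliquot estimates B, suggesting subtraction. But qPCR error is roughly proportional to signal, so when B dominates, the uncertainty can exceed L. Extra RNase does little, and extra washes remove vesicles. The essential step is therefore to occupy the bead surface before mimic arrives.

1. Take up the washed vesicle-beads in half the final volume of electroporation buffer.
2. Block with 25 µg/mL poly(A) RNA for 5 minutes at room temperature. Leave it in, checking compatibility if detection involves poly(A) tailing.
3. Make up the volume and add mimic to 10 ng/µL.
4. After testing buffer for arcing, compare no pulse with short pulses at 1 and 3 kV/cm. The latter may raise L and needs 600 V across 0.2 cm.
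5. Move samples promptly into 5 mM EDTA and chill on ice for 45 minutes.
6. Wash once magnetically with 200 µg/mL RNase A in Tris-EDTA, then rotate in a fresh portion for 20 minutes at room temperature.
7. Assay identically stored samples. Calculate R = E_mimic^ΔCt_mimic / E_U6^ΔCt_U6, with E the per-cycle amplification factor and ΔCt unpulsed minus pulsed.
8. Verify that blocking lowers unpulsed signal, that R increases with field, and that detergent plus nuclease removes the gain.

Since R ≈ S/B, it follows that L ≈ S(1 − 1/R). If medium volume v yielded L copies, a target of N copies requires V = vN/L.

Treat V as provisional. The settings derive from one experimental system, and elution and functional delivery are untested, so measure both before expanding the cultures.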